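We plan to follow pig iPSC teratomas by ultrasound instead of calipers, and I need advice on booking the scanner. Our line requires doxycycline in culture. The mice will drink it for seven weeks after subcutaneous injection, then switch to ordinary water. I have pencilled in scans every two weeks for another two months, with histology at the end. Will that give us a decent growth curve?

Your first follow-up scan could come too late. Teratomas from pig iPSCs that need doxycycline can start shrinking about three days after it stops, and their width can halve in a week, despite seven weeks of induction. This rests on informal experience with one line, so let your scans show whether yours follows suit.

Establish the tumors on doxycycline as planned, scan on the day you change the water, and repeat daily. Keep the later endpoint if they hold steady or grow. If they shrink, harvest within about a week of the switch.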